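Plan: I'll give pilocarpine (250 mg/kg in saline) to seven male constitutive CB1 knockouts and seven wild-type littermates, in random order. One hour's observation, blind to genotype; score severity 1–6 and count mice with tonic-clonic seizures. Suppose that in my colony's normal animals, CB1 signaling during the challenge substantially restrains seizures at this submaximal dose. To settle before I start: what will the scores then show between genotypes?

If I imagine this giving the wrong answer despite littermates, randomization and blinding, the step those controls cannot see is development. The knockouts have always lacked CB1, so their circuits may have wired differently or compensated. To hide the effect, that compensation would have to replace most of a substantial brake on seizures. CB1 provides rapid, on-demand suppression of glutamate release when neurons fire hard, and I have no particular reason to expect a full substitute. Developmental changes could also increase susceptibility, but that would enlarge a difference which, on the stated assumption, is already real. They affect how I interpret its size more than its likely direction.

I could also miss the effect if both groups sat at the top or bottom of the scale. However, the dose is submaximal and CB1 is assumed to be actively restraining seizures there, so the knockouts have room to worsen. An hour should capture most of the acute progression, provided that any seizure deaths are retained as maximal scores.

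I therefore expect the knockouts to have higher severity scores, with more of them reaching tonic-clonic seizures than their wild-type littermates. With seven per group, the yes-or-no count will be coarse, so the graded scores may show the difference more clearly. The plan should reveal that CB1 loss increases pilocarpine sensitivity. If I later wanted to establish how much comes from signaling during that hour alone, I would give wild types an acute CB1 antagonist, but this comparison can go ahead as designed.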